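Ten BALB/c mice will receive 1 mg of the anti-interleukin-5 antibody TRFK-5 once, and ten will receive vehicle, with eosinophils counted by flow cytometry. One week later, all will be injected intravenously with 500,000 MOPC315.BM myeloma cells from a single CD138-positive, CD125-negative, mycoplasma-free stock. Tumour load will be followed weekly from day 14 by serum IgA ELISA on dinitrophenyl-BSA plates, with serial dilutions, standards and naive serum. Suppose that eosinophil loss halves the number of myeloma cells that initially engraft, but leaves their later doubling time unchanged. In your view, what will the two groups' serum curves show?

Let's draw tumour burden as the engrafted number multiplied by an exponential growth term. If we halve the starting number and keep the doubling time, we have half as many cells throughout exponential growth.

Does our assay follow that? MOPC315 IgA binds dinitrophenyl, so the plates select the tumour's own product. Blocking interleukin-5 might alter normal IgA, but little of that binds the plate, so it should matter only near the detection limit. The cells lack CD125, making a direct effect on their secretion unlikely. Serum IgA also turns over in roughly a day or so, and similar clearance in both groups preserves the ratio.

We might worry that eosinophils return as the antibody wanes. However, a milligram should cover engraftment a week later, and with doubling time unchanged, their return gives the tumour no way to catch up.

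We should therefore see parallel rising curves on a log axis, with treated mice at about half the control level, or 0.3 log10 lower. Equivalently, they lag by one doubling time, probably a few days. On a linear axis the gap widens. The earliest samples may sit near background, and the curves may converge late if marrow burden plateaus.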